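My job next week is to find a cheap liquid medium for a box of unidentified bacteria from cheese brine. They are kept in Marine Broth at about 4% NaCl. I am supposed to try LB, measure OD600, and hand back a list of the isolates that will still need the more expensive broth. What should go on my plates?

Ordinarily I would match the 4%, but that could make a salt shortage look like a nutrient shortage. Among collection Halomonas, about a fifth fail in LB at their recommended NaCl, mostly those listed at 5% or less, and salt alone, at 8%, brings back around three quarters of that low-salt group. My isolates may belong to other genera, so I need to check whether this carries over. I'll run 8% total NaCl beside the 4%, allow fourteen days, and try 2% on the stragglers before putting anything on the list.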